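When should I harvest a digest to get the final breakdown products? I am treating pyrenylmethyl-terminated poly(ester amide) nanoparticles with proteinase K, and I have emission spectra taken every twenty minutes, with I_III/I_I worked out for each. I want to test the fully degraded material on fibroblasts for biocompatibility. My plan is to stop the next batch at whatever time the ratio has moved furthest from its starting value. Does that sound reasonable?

Harvest later than that, and establish completion independently. In these particles the ratio starts water-like, near 0.61, and climbs to about 0.67–0.69, but it can peak with roughly a third of the light scattering signal remaining. Your cells would receive partly digested material. A subsequent dip toward 0.65 does not mean recovery. Plot R(t) − R(0), where R is your ratio, and use the peak time only to compare rates. Continue until the scattering count rate, at fixed detector settings, levels off and mass spectra of successive samples stop changing.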